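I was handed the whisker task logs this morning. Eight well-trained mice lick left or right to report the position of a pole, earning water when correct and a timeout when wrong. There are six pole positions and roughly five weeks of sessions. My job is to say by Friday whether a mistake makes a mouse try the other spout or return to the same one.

My first instinct is one regression on stimulus, past wins and past errors. But spells of blindly licking one spout could supply enough errors to turn real switching into apparent repetition. I'll look for positive error weights that stay flat across lags, and repetition climbing over consecutive errors.

My primary analysis will use a hidden Markov model with logistic choice states, given stimulus and bias inputs. I'll refit the regression on trials with over 0.8 probability of a stimulus-following state, preserving original lags. Selection could manufacture switching, so I'll also put simulated state-switching mice without history effects through everything.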